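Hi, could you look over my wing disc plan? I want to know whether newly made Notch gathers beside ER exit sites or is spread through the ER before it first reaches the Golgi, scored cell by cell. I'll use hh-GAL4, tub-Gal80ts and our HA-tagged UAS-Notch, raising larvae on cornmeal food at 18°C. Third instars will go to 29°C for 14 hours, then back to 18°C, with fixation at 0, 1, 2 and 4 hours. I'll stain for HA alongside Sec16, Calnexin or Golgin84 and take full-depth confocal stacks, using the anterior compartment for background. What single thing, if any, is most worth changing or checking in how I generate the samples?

Your question depends on the HA signal representing Notch that has not yet reached the Golgi, so I would judge the samples by the age of the protein they contain.

Much of the design is sound. The anterior compartment gives you a matched staining background, HA distinguishes induced from endogenous Notch, and full-depth stacks avoid sampling only one level of these tall cells. Cornmeal food and rearing at 18°C are routine and should keep expression low beforehand.

The difficulty is that Gal80ts is suited to switching expression over many hours, whereas a membrane protein typically leaves the ER within tens of minutes to a few hours. After 14 hours at 29°C, your zero time point will already contain Notch in the ER, Golgi, plasma membrane and endosomes, all carrying the same tag. Returning to 18°C will not start a clean chase, because repression must recover and the existing mRNA will keep being translated. Cooling also slows trafficking. Your four samples are therefore likely to show a slowly changing mixture of old and new protein.

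The co-stains cannot fully sort that mixture. Calnexin overlap can identify a diffuse ER pool, but fly exit sites sit directly beside Golgi stacks, so a punctum next to Sec16 could be Notch awaiting export or Notch that has already arrived. Prolonged overexpression could also load the ER enough to create a diffuse pattern. Sampling as expression first rises reduces both problems, and uneven onset is tolerable because you score individual cells.

As planned, you run a substantial risk of mistaking accumulated Notch for newly made Notch, so the one change I would make is to fix during the onset of induction. Keep larvae at 29°C and sample hourly at first, since the lag for your line is uncertain, then concentrate on the earliest HA-positive cells, before Golgi or surface signal appears.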